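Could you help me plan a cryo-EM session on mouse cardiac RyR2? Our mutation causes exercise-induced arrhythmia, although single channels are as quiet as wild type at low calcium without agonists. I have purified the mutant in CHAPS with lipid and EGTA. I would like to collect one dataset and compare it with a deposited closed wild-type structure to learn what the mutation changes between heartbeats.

Record both channels under mild stimulation first, and make your own wild-type grids. In the skeletal receptor, CHAPS with lipid can push a sensitized mutant mostly open while leaving wild type closed. Quiet resting traces would not warn you, and you could mistake ordinary opening movements for effects of the mutation.

Try 2 mM ATP at 40 nM free calcium, adjusting until wild-type RyR2 is only slightly active. If the mutant opens much more, be ready for an open majority.

Next, collect pilots with identical detergent, buffer, support and processing. The evidence for this bias is thin and comes from RyR1, so your controls must establish its direction in RyR2. Assign states from the inner helices and gate radius, and check that open fractions follow the same order as stimulated activity.

To size the session, divide the closed particles you need by the product of usable particles per micrograph and the closed fraction, then add a reserve. Compare closed with closed, and do not present the open fraction as a measure of leak between heartbeats.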